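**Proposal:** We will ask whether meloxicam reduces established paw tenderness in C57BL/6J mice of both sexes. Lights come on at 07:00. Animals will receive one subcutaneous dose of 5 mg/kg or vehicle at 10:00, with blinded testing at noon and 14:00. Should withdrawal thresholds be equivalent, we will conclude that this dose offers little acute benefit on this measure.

**Review:** A negative result here would rest on a rapidly eliminated drug, and such results mislead if exposure has lapsed before measurement. Meloxicam in drinking water has that weakness: mice drink chiefly at night, and a 2.3-hour half-life leaves daytime levels low despite adequate daily intake. Five days at 20 mg/kg/day also risks gut injury and serious illness, especially in females.

Here, however, testing ends four hours after a single injection. That dose is reasonably tolerated and maintains estimated therapeutic levels for about six hours, regardless of drinking. The conclusion would stand, provided that the confidence interval excludes a worthwhile effect. Proceed with the dose and testing times as written.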